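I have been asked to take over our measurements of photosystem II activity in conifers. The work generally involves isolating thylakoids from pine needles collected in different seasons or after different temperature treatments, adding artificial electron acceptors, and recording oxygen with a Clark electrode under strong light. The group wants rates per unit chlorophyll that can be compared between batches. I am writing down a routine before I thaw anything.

The electrode only tells me production minus consumption. Pine thylakoids take up oxygen in the light, even with acceptors present, and do so more after cold acclimation. In air, a summer trace may bend over within a minute and an early-spring trace may run downhill. A dark baseline misses this entirely. My priority is therefore to remove the oxygen that feeds the uptake, in the same way for every sample.

I will calibrate the electrode at 10–12 °C and load 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Freeze-thawed membranes leak protons, so I need no uncoupler.

With the chamber closed, I will bubble nitrogen through a needle until the reading is zero. Then I will add thylakoids containing 50 µg of chlorophyll in darkness. They carry oxygen in, so I must keep bubbling until the reading is zero again, roughly 8–10 seconds. Only then do I stop the gas, seal without bubbles and promptly give 60 seconds of light.

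I will fit an early straight stretch, before newly made oxygen feeds much uptake. The drift-corrected slope in nmol/mL/min, multiplied by the volume in mL and by 60, then divided by µg of chlorophyll, gives µmol O₂ per mg chlorophyll per hour. I will also record the 60-second yield and label both as net values.

The support for this is limited to a little work on Scots pine, so I will run matched aliquots in air for each new material. Lower or reversed traces there would show oxygen-dependent interference. If I am given Norway spruce, its thylakoids may stick to the electrode membrane, and I may need membrane-inlet mass spectrometry instead.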